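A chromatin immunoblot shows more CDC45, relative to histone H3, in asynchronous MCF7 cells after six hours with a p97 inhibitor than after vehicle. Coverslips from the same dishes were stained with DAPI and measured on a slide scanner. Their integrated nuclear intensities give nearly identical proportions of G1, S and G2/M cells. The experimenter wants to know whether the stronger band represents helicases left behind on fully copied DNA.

Begin with how the proportions arise. In a steadily growing culture, they depend on each phase's duration relative to the whole cycle. Multiply every cell's speed by a factor k, and every duration is divided by k. The ratios stay fixed, even as k approaches zero. The scanner therefore cannot distinguish normal cycling from a nearly uniform arrest, which p97 inhibition appears to cause.

The band, meanwhile, sums CDC45 from active, stalled and terminated replisomes. Interpreting it requires the speed that cancelled out of the proportions.

Speed is distance over time, so we need cells with a known starting point. Label parallel coverslips with 10 µM EdU for 20–30 minutes before treatment, and fix one as time zero. Wash the rest into inhibitor or vehicle. Fix at three hours, six hours, and when a pilot shows controls completing replication. Stain for EdU, DNA and phospho-histone H3.

Distance through S phase is DNA gained. Subtracting the unreplicated signal and dividing by the gain from one full replication gives, for undivided EdU-positive nuclei:

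position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak)

Labelled cells begin scattered across S phase, so position starts near 0.5. It approaches 1 if they advance and barely changes if they stall. Verify that it rises in vehicle, then compare the increases. Because division halves DNA content, also compare the labelled fractions reaching 4N or returning to G1.

A general arrest further predicts fewer mitoses and weaker incorporation in a final EdU pulse on separate coverslips. Check both, since arrest outside S phase is only inferred from markers. Be wary of defining G2 by nuclear area or CENPF, as the inhibitor reduces both.

It follows that equal progress, normal synthesis and excess CDC45 in stained G2 nuclei support failed unloading. A lag leaves the band ambiguous, and calls for confirmation by LRR1 or UBXN7 depletion, which can cause retention without lowering synthesis.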